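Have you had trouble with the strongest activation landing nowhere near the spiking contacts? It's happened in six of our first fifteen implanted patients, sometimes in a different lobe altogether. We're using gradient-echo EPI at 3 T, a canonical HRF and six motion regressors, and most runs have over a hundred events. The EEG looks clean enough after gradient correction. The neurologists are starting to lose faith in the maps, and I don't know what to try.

My first suspect is signal loss around the electrodes. Gradient-echo EPI at 3 T can lose signal for a centimetre or so around each contact, letting a connected region take the maximum. Distant peaks are common, so six in fifteen needn't mean a broken pipeline.

Overlay the spiking contacts on the mean EPI and temporal SNR maps, and compare those six patients with the other nine, checking alignment as you go. If signal is poor, report that region as unassessable and look for a weaker cluster within about 2 cm. For future scans, try thinner slices and a TE of 20 to 25 ms, if your safety approval allows.

Where signal is good, suspect the model. Responses to spikes can be early or late, so try HRFs peaking at 3, 5, 7 and 9 seconds, and inspect negative responses too. Give each spike population its own regressor, separating focal from spreading discharges.

Peaks along brain edges or ventricles suggest motion. Use 24 motion regressors, censor volumes with framewise displacement above 0.5 mm, and see whether they vanish.

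A distant peak that survives all this probably reflects propagation or an unsampled source, so compare it with seizure onset, MRI and PET. Shade the dropout on every map you give the neurologists, so they can see where the scan was blind.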